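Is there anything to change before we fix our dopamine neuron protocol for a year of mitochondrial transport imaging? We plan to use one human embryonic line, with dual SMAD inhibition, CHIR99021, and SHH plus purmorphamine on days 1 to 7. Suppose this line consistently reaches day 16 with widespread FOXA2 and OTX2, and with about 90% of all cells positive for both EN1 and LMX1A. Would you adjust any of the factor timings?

I would leave the timings alone. The one I looked at twice was the end of purmorphamine on day 7, because stopping early is one cause of low EN1. In one human line at least, carrying the compound through patterning gives a much larger EN1-positive fraction on day 13, while FOXA2, LMX1A and OTX2 are just as common either way. A laboratory with plenty of FOXA2 and little EN1 should therefore continue it at 2 µM.

Your description already includes the count that settles this. With about nine cells in ten expressing EN1 and LMX1A together, measured against all cells and holding from batch to batch, you have no shortfall to correct. That is roughly what a complete schedule with prolonged Hedgehog stimulation, a late CHIR99021 boost and FGF8b would deliver. Longer exposure has no demonstrated benefit in protocols that already induce EN1.

Write the day 7 withdrawal into your protocol, retain the double stain as your routine batch check, and start the imaging.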